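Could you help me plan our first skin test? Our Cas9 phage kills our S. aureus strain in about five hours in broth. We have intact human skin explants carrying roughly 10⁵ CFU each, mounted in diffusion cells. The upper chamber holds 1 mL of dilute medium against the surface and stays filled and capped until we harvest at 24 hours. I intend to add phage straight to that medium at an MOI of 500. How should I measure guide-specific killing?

Adding the phage to the medium is fine. Plain liquid causes trouble when a small dose is left on uncovered skin, where it dries in some 15 minutes. That probably stops bacteria from making Cas9 and guide RNA, and it is the reason to use hydrogel on such sites. Your filled, capped chamber keeps the surface wet far beyond your five-hour killing time, so you can run an ordinary controlled comparison.

1. Harvest a few spare explants just before treatment to confirm the bacterial load, and titer both your targeting phage and a matched non-targeting phage.
2. Randomly assign pieces from each donor to targeting phage, non-targeting phage or phage-free buffer. Keep the exposed area the same throughout.
3. Calculate the dose as MOI × CFU. You need 500 × 10⁵ = 5 × 10⁷ particles per chamber, which is 50 µL of stock at 10⁹ particles/mL.
4. Replace 50 µL of chamber medium with the assigned treatment, mix gently, and recap. Incubate all chambers together, alongside a broth culture that confirms the batch is active.
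5. At 24 hours, collect the chamber liquid and homogenize the exposed skin. You need both, because cells that have floated off may still be alive.
6. Keep samples cold, pellet and wash the bacteria to limit phage carryover, and plate serial dilutions promptly. Sum the two fractions to obtain CFU per chamber.
7. Within each donor, subtract mean log₁₀ CFU with targeting phage from mean log₁₀ CFU with non-targeting phage. Report the average difference across donors with a confidence interval.

Should killing be weak, check adsorption in your dilute medium and whether recovered colonies remain susceptible. Describe your result as activity on continuously wetted skin, since an open-air application would need its own test.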